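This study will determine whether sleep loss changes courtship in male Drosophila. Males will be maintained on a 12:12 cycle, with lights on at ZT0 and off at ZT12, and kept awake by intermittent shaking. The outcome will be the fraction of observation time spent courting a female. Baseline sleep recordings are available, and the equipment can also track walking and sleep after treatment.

**Schedules.** We will not rely on a single night of deprivation, because that usually leaves courtship near normal. We will cross two durations with two end times, shaking for 15 seconds per minute. We expect little change after ZT12-ZT0, a reduction after ZT16-ZT4, and severe impairment after either sixteen-hour window, ZT8-ZT0 or ZT12-ZT4.

**Courtship comparisons.** Starting with 24 males per group, we will run ten-minute assays about 30 minutes after shaking ends. Each treatment will be compared with undisturbed males tested at the same hour. The primary contrast will be ZT12-ZT4 against its control.

**Mechanical stress.** Total shaking equals window length multiplied by the fraction of time spent shaking. An additional group will receive 30 seconds per minute from ZT20 to ZT4, matching the primary treatment's four-hour total and its end time. Markedly higher courtship in this group will implicate prolonged sleep loss. Similar deficits will leave mechanical stress unresolved. We will not substitute males shaken the previous day, since they could recover overnight.

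**Sleep need.** In parallel groups, we will calculate sleep lost during treatment and rebound afterward, each relative to the same clock hours before deprivation. Lost sleep alone does not establish high sleep need. We expect rebound after the long window, whereas the short one may remove several hours of sleep without producing any. Both measures will guide apparatus calibration, with no fixed cutoff.

**Movement.** We will record walking to check that males remain capable of approaching a female. Slowing is expected after sixteen hours, but immobility will prompt a review of the apparatus.

**Interpretation.** Every conclusion will name its schedule. Moving a window also moves the test, so we cannot separate those effects, and masking by dawn arousal remains an untested explanation. Our expectations rest on limited evidence involving one strain, small chambers and decapitated virgin females, so a pilot will precede the main experiment. We will draw no conclusions about female receptivity.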